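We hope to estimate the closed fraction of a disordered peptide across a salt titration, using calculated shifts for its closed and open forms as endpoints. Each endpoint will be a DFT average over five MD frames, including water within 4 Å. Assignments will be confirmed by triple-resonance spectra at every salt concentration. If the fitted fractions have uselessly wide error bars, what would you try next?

Misassigned peaks would be most people's first thought, but your triple-resonance spectra should exclude those.

Notice that both ends of your ruler are estimated from a few draws of a fluctuating quantity. Once their uncertainty approaches the distance between them, no position along the ruler is well defined. The water in each frame is one such draw, and five can leave most closed and open shifts overlapping. You might then abandon a titration whose spectra were perfectly good.

Rebuild the endpoints with continuum solvent only. After PM7 relaxation in a fixed shell, remove all waters and calculate in COSMO (ε = 78.4). The benefit isn't seen everywhere, so verify that scatter drops relative to the endpoint gap. Try UCBShift-X too, as empirical predictors can give equal or better separation very cheaply. Select reporters individually, since atom type won't identify them, requiring a gap above 3.29 pooled standard deviations. The continuum underpredicts amide protons, and an offset that cancels between endpoints won't cancel against measured shifts. Correct for systematic offsets before fitting absolute fractions, or fit changes in population from changes in shift.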